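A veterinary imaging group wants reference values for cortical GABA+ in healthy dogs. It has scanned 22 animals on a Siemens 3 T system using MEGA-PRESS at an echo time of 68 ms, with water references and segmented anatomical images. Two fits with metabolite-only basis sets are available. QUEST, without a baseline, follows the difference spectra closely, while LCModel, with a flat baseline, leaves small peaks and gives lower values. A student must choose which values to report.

Taking the closer fit would probably set the reference values too high and blur real differences between dogs.

**1. How could the closer fit be worse?**

Macromolecules make up roughly half of the 3.0 ppm peak, and an unexplained feature can sit at 3.2 ppm. Neither is in the basis, so GABA can widen to cover both. This empties the residual while counting unwanted signal as GABA+.

**2. What should the student do?**

She should overlay the mean spectrum, components, baseline and residual, and favour a fit whose GABA stays off 3.2 ppm and whose baseline stays level under 3.0 ppm, even if peaks remain. Ideally, she refits with a stiff baseline and a two-proton macromolecule Gaussian at 3.0 ppm, 14 Hz wide at half maximum, rechecks broadening, and reports its sum with GABA.

**3. Can anatomy confirm her choice?**

Water-referenced estimates without tissue correction should rise with grey matter fraction, but 22 dogs are too few to rank correlations reliably. The supporting evidence is human, so her own overlays should decide.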